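A microscopist who sees more of the actin cups with which Hydra cells engulf fluid would naturally expect more engulfment. Yet gadolinium multiplies the cups without detectably increasing dye-filled vesicles. The cups may stall, or the vesicles may be too weakly acidic to light up the dye.

Antiviral influenza particles, which suppress virus by carrying a shortened genome segment, can mislead similarly. Some batches give normal particle counts but protect poorly, probably because particles lacking that segment are counted too.

Both tallies stop short of the event that matters, so failures beyond that point are scored as successes.

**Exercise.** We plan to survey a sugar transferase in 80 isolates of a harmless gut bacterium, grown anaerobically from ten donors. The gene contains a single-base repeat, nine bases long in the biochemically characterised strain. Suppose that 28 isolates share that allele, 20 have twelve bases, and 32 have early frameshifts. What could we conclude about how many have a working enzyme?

**Solution.** An open reading frame corresponds to the cup or the counted particle, and sugar transfer to engulfment or protection. Counting every open frame gives 60%, which may be too high, since twelve bases insert an amino acid.

A repeat can preserve the frame and still disable an enzyme. In one phosphorylcholine transferase, one additional glycine removes the detectable product, for reasons unknown. That justifies only suspicion about this enzyme, so leave the twelve-base allele unresolved and report 35–60% predicted active. Measure the transferred sugar in several independent twelve-base isolates, with nine-base and frameshifted controls, verifying tract length and the presence of acceptor. Consistent product makes that length ON, and consistent absence makes it OFF.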